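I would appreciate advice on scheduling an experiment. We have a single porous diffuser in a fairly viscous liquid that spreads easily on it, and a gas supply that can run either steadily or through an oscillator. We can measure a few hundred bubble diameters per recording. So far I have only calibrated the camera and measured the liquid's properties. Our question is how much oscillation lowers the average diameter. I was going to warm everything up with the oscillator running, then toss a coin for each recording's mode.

Please drop both the oscillating warm-up and the coin toss. Your entire steady reference has to be recorded before any oscillation reaches the diffuser.

The likely reason is that each flow reversal sucks liquid into the pores, reducing their openings. In viscous, wetting liquids, expect steady bubbles to be a quarter to almost half smaller afterward. Your plan would compare oscillation with an already improved control and underestimate the benefit. Brief pauses will not help, since the change lasts some thirty minutes and may remain until you dry the diffuser.

1. Install the diffuser clean and dry, and make every adjustment using steady gas. Disconnect the cell whenever you tune the oscillator.
2. Wait for a constant bubble size, then complete the steady recordings over about as much time as the oscillatory ones will take. Their trend estimates the drift your coin was meant to handle.
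3. Turn on oscillation and restore the same mean flow, measured where gas leaves the cell. When size is constant, complete those recordings.
4. If you can, finish with steady recordings spaced over an hour or more. Label them by minutes since the switch, and exclude them from both the reference and any drift adjustment.
5. Call the number-mean diameters of the three stages S, O and P. Report 1 − O/S as the reduction and 1 − P/S as carryover. Trust the reduction only if S − O is well beyond extrapolated drift.
6. Superimpose the histograms. Carryover often resembles a mixture of the two modes. Accept a waiting period only if it restores the original mean and distribution within their scatter.
7. For each independent replicate, empty, wash and dry the cell and diffuser, then verify the starting size. One fill counts as one run.

This advice rests on limited experience with sealed equipment, and thin liquids should be less affected. If you can refill, run the whole timetable on steady gas to see what time alone does. Bring back the coin only after showing that your carryover is negligible.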